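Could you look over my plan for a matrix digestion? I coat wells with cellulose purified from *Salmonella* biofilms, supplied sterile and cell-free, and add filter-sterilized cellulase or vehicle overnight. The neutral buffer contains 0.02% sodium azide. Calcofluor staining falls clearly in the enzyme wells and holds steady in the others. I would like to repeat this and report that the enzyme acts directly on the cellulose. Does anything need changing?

Your wells contain purified cellulose with no cells, so direct action is the right reading. Azide dose becomes a concern when you must silence a living biofilm, which can take around 6% and needs titration because preservative levels may leave cells able to disperse themselves. Here, nothing can mount such a response, and the azide only discourages contamination. Keep it at 0.02%. Repeat with independent coatings, subtract blanks, and report the enzyme wells' signal as a percentage of the vehicle wells' signal.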